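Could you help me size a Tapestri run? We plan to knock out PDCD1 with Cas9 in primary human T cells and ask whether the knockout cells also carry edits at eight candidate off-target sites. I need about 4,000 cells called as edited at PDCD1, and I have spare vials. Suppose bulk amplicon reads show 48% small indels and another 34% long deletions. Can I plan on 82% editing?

Planning from total bulk editing is customary, but it risks leaving you too few edited calls. At one PDCD1 site rich in long deletions in these cells, Tapestri reports substantially fewer edited alleles than bulk, with deletions above about 40 bp scarcer. Your guide may differ, so test one vial in both assays and compare indel-length histograms as fractions of all alleles. If only the long deletions fall short, beyond replicate scatter, size from the pilot's single-cell rate. Until then, budget on your 48% small-indel allele frequency as an uncalibrated first estimate.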